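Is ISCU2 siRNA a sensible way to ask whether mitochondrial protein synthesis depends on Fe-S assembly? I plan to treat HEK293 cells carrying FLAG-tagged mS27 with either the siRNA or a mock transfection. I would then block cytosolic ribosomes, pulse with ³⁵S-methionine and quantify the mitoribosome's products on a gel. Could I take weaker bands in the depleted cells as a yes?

Yes. ISCU2 depletion can be troublesome in ⁵⁵Fe pull-downs of the human mitoribosome, where the cells accumulate iron and counts may rise despite real clusters. Labs differ on that, so anyone using ⁵⁵Fe should compare lysate and resin counts with and without knockdown. Your label is ³⁵S in newly made protein, and stray iron adds nothing to that signal. Confirm the knockdown, load equal protein and run the experiment as planned. If the bands weaken, conclude that mitochondrial translation needs Fe-S assembly in general, without singling out the ribosome's own clusters.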